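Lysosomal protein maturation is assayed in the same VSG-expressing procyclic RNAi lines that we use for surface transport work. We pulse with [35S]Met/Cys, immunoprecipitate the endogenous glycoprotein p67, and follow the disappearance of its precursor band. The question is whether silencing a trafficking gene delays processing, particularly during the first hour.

Most people would simply dilute tenfold into complete medium and start the clock. In some of these lines, however, labeling carries on for up to 30 minutes, replenishing the precursor and making processing look slow. Evidence for endogenous proteins is thin, so check directly.

1. Run trial chases with and without cycloheximide in silenced and control cells. Sample at 0, 5, 10, 20 and 30 minutes to cover the vulnerable period.
2. Measure precursor plus products, along with total acid-precipitable counts. Sustained growth reveals incorporation that the precursor alone might conceal. Flat drug-free totals mean that dilution suffices.
3. Otherwise, test 10–100 µg/mL final and keep the smallest effective dose to limit side effects.
4. End every pulse with nine volumes of warm medium already containing the drug. Rescaling to the peak afterward is a poor substitute, because transport has begun by then.
5. Fit the remaining precursor fraction to exp(−kt) to obtain the half-time, ln(2)/k. Check late decay against untreated cells, because arresting translation may itself affect trafficking.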